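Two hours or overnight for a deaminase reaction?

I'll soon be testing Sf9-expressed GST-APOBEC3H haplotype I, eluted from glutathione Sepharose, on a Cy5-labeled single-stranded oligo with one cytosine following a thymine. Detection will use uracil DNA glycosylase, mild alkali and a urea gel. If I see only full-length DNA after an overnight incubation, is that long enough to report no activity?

Even overnight, a negative eluate would not justify that report. The Sf9 fusion you describe has no detectable activity after elution, although it deaminates DNA while attached to the Sepharose. Two hours on freshly washed beads is the test to run. Don't use last week's beads, as activity ebbs at 4°C.

Prepare a 50% slurry in 100 mM Tris pH 7.5, 100 mM NaCl, 10% glycerol, 1 µM ZnCl₂ and 5 mM DTT. I'd begin by mixing 18 µL with 2 µL of 1 µM oligo at 37°C. Then carry out your planned detection and look for a faster-running Cy5 band. Run two controls beside it: beads bearing catalytically dead E56A protein, to catch contaminants, and a uracil oligo, to prove that you can see product.

A band that is absent from the mutant lane demonstrates editing, though it won't tell you what share of native activity the fusion keeps. If the beads are negative too, troubleshoot your buffer, protein preparation and detection before reporting anything.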